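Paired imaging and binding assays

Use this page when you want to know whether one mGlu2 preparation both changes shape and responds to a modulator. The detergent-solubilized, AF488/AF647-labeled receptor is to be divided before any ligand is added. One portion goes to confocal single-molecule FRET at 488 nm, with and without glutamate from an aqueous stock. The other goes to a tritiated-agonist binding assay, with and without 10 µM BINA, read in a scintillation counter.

1. Keep the standard doses. Bench experience, though unquantified, shows that adding BINA raises background in mGlu2 burst measurements at 488 nm, where 1 µM is the default. Here nothing from the BINA stock enters the microscope wells.
2. Record bursts with and without 10 mM glutamate, because that pair reveals the agonist-driven movement.
3. Run the binding portion as usual, because scintillation counting involves no excitation light. Give its modulator tubes the full 10 µM BINA.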